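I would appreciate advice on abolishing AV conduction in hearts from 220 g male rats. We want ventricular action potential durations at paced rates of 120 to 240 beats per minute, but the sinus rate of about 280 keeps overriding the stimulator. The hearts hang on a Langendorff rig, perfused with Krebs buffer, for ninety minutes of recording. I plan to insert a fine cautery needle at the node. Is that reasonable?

Yes, use your needle. The concern with penetrating cautery belongs to survival surgery, where the electrode clings to myocardium, tears it on the way out and lets the rat bleed into its chest. That is the reason for resting a blunt 0.8 mm tip on the surface in such operations. Your hearts are already isolated and running on buffer, so there is no animal to bleed, and block has to last only ninety minutes.

Let each heart stabilize and record a baseline. Open the right atrium and locate the nodal region at the apex of the triangle of Koch. Apply brief burns, staying away from the aortic root, which must hold perfusion pressure. Stop when atrial and ventricular signals dissociate. Wait several minutes to see that conduction stays absent, check that coronary flow and pressure are steady, and begin pacing.

Success with nodal ablation varies from lab to lab, so verify it in your first hearts by pausing the stimulator midway and at the end. The escape rate must also remain below your slowest pacing rate.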